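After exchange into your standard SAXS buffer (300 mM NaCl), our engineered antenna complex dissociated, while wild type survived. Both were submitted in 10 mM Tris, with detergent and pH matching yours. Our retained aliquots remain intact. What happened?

Most likely, the jump in ionic strength pulled the engineered complex apart. With pH and detergent matched, the main change was from almost no salt to 300 mM NaCl, which screens electrostatic contacts. If your changes added charge pairs or weakened packing or hydrogen bonding, the variant could depend on those contacts while wild type has stability to spare. If yours is a marginally stable LH1 variant, even 50 mM NaCl may be too much, although the limit needs checking for each construct. Your intact aliquots argue against a bad preparation, although they do not separate salt from handling.

The next possibility is the exchange itself. A column dilutes the complex and can strip stabilising lipid, while a centrifugal concentrator can accumulate micelles. Either raises the ratio of detergent to protein and can dissociate a marginal complex. Salt can add to this by lowering the critical micelle concentration, particularly with ionic detergents.

To tell these apart, add concentrated NaCl to small portions of your retained material to give 0, 10, 25, 50, 100, 150 and 300 mM, keeping protein and detergent concentrations constant and running wild type alongside. Record the absorption band of the assembled complex immediately and after overnight incubation at the SAXS temperature. Put another portion through the same exchange procedure into your original buffer. Loss with added NaCl implicates salt, while loss in the mock exchange implicates handling. In that case, keep the protein concentrated and use dialysis. It is also worth dialysing the dissociated sample back into low salt, as it may reassemble.

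For the repeat, we should measure both complexes in the highest salt the variant comfortably tolerates, or your original buffer if necessary, since SAXS does not require 300 mM NaCl. Low salt can allow repulsion between particles to depress the lowest angles, so allow for a series at roughly 1, 2 and 4 mg/mL. Please mark the tubes "no buffer exchange" and include at least 10 mL of the final dialysis buffer for subtraction. Batch measurement is safer than SEC-SAXS if dilution contributes, and an absorption spectrum just before exposure will confirm that the complex is intact.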